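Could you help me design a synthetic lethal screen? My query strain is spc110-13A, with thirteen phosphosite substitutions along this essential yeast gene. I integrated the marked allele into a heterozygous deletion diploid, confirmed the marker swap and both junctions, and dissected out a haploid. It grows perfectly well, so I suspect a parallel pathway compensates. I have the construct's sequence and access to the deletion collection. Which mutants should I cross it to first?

Before crossing anything, sequence all of SPC110 from your query haploid and from haploids of several independent transformants. The diploid's wild-type copy can erase substitutions during integration while leaving the marker swap and junctions correct. The healthy growth you attribute to compensation could reflect missing mutations, and every cross would inherit that error.

Screen with a strain confirmed at all thirteen sites. If sites keep reverting, recover deletion haploids carrying the complete allele and native promoter on a centromeric plasmid. Resequence, then retest growth against wild-type SPC110 on that vector before choosing partners.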